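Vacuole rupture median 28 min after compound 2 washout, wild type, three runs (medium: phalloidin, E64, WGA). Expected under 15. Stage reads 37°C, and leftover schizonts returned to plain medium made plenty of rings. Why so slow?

My first suspect is the E64. Besides blocking red cell rupture, it can delay vacuole rupture and poration, roughly doubling their time from washout. This may not hold in every lab, so check by filming the same prep with and without it. If that restores your timing, measure kinetics without E64 and keep it for a separate dish asking whether poration happens at all. The rings show that the schizonts are viable, but not that they egressed on time, and those cells escaped both the microscope and the additives.

If they are still slow without E64:

1. Check temperature with a fine thermocouple in a dummy dish, since an oil objective can cool the field below the stage reading. A few degrees can slow egress considerably. Use an objective heater or warm the enclosure for at least an hour, and prewarm the slides and washes.

2. Check what the other additives bring with them. Phalloidin is often dissolved in methanol, and a 1:40 dilution gives 2.5%. Dry it down or use a concentrated DMSO stock, keeping total solvent below about 0.5%. Reduce WGA to 1 to 2 µg/ml, or prelabel and wash it away. Include 25 mM HEPES, since bicarbonate medium turns alkaline in air.

3. Reduce the light, as schizonts are easily photodamaged. Take DIC every 5 to 10 seconds and fluorescence no more than once a minute. If unfilmed fields are further along at 15 minutes, this is your cause.

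4. Make sure washout is complete, because residual compound 2 gives a lag that would still allow rings later. Wash twice in a large volume of warm medium, and time every run from the first wash.

To separate these in one session, split a prep into plain medium, full mix and mix without E64, washing each just before use. Film each by DIC alone, and keep a tube of each at 37°C to smear at 10, 15 and 30 minutes. Slowness only in the full mix implicates E64, and in both mixes, another additive. Fast tubes with slow movies implicate temperature. If everything is fast, fluorescence was responsible. If everything is slow, improve the washes and try more mature schizonts, held in compound 2 for about four hours.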